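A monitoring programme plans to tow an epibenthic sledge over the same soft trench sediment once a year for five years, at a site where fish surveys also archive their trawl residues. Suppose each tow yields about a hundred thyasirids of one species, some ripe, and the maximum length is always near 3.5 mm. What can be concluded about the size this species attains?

Every year's sample comes from the same sledge. Sledges can miss large, differently shaped trench thyasirids while catching many small ones, so five matching maxima may repeat one bias. Ripe animals can also grow further. Search any archived trawls that dug deeply and retained abundant mud, including shells filed as related species. These can reveal larger individuals, although evidence of their advantage is sparse. Raise the maximum if prodissoconchs or DNA link bigger shells to the species. Lacking suitable hauls, report 3.5 mm for the material examined and leave full-grown size and form unconfirmed.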